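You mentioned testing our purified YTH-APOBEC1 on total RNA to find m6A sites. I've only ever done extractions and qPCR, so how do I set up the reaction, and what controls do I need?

Incubate the RNA with the enzyme, clean it up, and sequence it to find C-to-T changes immediately after methylated adenosines. The method is called in vitro DART-seq.

Start with 50 ng of DNase-treated RNA and 250 ng of enzyme in 50 µL of 10 mM Tris-HCl pH 7.4, 50 mM KCl and 0.1 µM zinc chloride, plus RNase inhibitor. Keep the enzyme volume small, since its storage buffer adds salt, which can inhibit purified rat APOBEC1. Assemble on ice, adding enzyme last, and incubate for four hours at 37 °C. Purify on an RNA cleanup column, then make cDNA as usual.

Run these controls, ideally across three independent RNA preps:

- A no-enzyme sample reveals SNPs and existing edits.
- A binding-deficient YTH mutant fusion shows editing unrelated to m6A. APOBEC1 alone is a reasonable substitute.
- RNA from METTL3-depleted or STM2457-treated cells should lose editing at real sites.

Before making RNA-seq libraries, amplify 200 to 300 bases around a known m6A site, such as the one in the human ACTB 3′ UTR, and send it for Sanger sequencing, including a no-RT check in the PCR. Expect a small T peak under the C, since editing is partial.

If you see none, try about 20 mM total salt, counting what comes with the enzyme. Salt sensitivity may not apply to every fusion, so run the original buffer alongside to check. You can also try threefold more enzyme, or amplicon sequencing for better sensitivity. If the mutant edits equally well, reduce the enzyme or time. Poor amplification only after enzyme treatment suggests RNase in the protein prep.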